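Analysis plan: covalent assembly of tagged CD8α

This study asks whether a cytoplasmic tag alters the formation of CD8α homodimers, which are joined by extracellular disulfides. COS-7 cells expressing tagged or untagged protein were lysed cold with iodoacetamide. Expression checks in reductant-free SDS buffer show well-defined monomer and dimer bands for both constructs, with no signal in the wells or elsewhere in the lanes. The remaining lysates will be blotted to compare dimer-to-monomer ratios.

We will use ordinary reductant-free sample buffer, heat all lysates identically and divide dimer intensity by monomer intensity. A fully reduced aliquot, loaded several lanes away, will mark the monomer.

Low reductant is warranted when its omission causes smearing and monomer loss. This can occur with the p75 C-terminal fragment, where 1% β-mercaptoethanol clears probable aggregates and spares the transmembrane dimer. Our lanes contain only the two expected bands, so that problem is absent. Adding reductant could cleave the exposed CD8α disulfides and falsely lower the ratio.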